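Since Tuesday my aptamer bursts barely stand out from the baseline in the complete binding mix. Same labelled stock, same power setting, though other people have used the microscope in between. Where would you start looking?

I'd suspect the microscope first, most likely a moved pinhole, correction collar or filter. Compare baseline and burst heights with a file from before Tuesday, then work through these:

1. Measure a familiar free dye. If brightness per molecule is down, check the filters, collar, immersion, focus depth and actual power at the objective, then realign the pinhole.
2. If the dye looks normal, run the mix without aptamer. A high baseline means a fluorescent ingredient, so test each and replace the culprit. If it's the ligand itself, try the lowest concentration that still gives the binding you need. If water is also high, look for stray light or dirty optics.
3. If both pass, try a fresh 50 to 100 pM aptamer dilution in plain buffer, then add the components individually to reveal quenching.

If the dye stays dim, take both files to whoever maintains the microscope.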